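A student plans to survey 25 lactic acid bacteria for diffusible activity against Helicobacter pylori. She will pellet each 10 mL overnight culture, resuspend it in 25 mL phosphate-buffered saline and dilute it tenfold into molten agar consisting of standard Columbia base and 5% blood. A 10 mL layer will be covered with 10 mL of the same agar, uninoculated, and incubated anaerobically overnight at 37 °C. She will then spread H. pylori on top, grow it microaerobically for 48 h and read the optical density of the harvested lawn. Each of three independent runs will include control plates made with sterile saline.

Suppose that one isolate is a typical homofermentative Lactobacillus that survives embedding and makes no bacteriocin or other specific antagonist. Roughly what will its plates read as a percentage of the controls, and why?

An isolate that makes no antagonist should leave the lawn unaffected, so the expected reading is about 100% of the saline controls.

The one thing that might overturn this is acid. A homofermentative Lactobacillus converts sugar almost entirely to lactic acid, which would easily diffuse through the upper layer, and H. pylori grows poorly on acidified medium without urea. For that to matter, however, there must be enough fermentable sugar to lower the pH substantially.

Standard Columbia base contains peptones, salt and about 1 g/L starch, with no added glucose, and most lactobacilli ferment starch poorly or not at all. Blood contains roughly 5 mM glucose at most, so at 5% it contributes about 0.25 mM. At two lactates per glucose, that yields roughly 0.5 mM lactic acid, and traces of carbohydrate in the peptones might raise the total to a few millimolar. By comparison, MRS medium with 2% glucose can yield around 200 mM. Columbia agar starts near pH 7.3 and is buffered by more than 20 g/L of peptones as well as the blood, so its pH should fall by a few tenths of a unit at most. H. pylori grows well in that range.

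Little acid comes in with the inoculum either. If roughly 0.1 mL of spent broth stays with the pellet, resuspension, dilution into agar and the overlay together dilute it about 5,000-fold. The lactobacilli themselves remain beneath the sterile layer, so they do not contribute to the optical density of the harvest.

The first expectation therefore holds. The plates should read roughly 100% of the controls, within ordinary run-to-run scatter, because this isolate has no specific inhibitor and too little sugar to make an inhibitory amount of acid.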